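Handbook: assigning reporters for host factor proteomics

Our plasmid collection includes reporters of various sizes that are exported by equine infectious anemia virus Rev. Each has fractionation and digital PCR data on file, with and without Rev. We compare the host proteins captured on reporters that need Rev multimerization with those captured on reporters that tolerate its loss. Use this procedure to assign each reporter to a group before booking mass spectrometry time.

1. Classify with L95D fused to a C-terminal SV40 nuclear localization signal, or with E109K. Unfused L95D is mislocalized as well as defective in multimerization, so it would put tolerant reporters in the dependent group and spoil the proteomic comparison.

2. Prefer the fusion for establishing tolerance and E109K for confirming dependence. The fusion has a severe multimerization defect but only partly regains nuclear localization. E109K localizes normally but still self-associates somewhat.

3. Confirm both properties in our cells by staining and co-immunoprecipitation. Run short and long Rev-dependent controls too, because losing both suggests a generally defective protein.

4. Measure total, nuclear and cytoplasmic RNA at several Rev doses, including wild type and empty vector. Ratios alone can conceal defects when retained RNA is lost.

5. Assign dependence only where the deficit clearly exceeds the short control's. Leave borderline reporters out, since they would blur both groups.

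6. Record each exported length, counting retained introns, and reclassify after any size change. Longer transcripts tend to be more dependent, but no cutoff holds across response elements, and length has not been disentangled from inhibitory RNA elements.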